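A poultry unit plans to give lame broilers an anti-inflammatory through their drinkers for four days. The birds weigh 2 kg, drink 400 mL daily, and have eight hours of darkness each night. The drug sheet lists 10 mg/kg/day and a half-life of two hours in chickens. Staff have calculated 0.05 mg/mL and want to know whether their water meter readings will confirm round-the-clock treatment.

A meter adds up drinks, so concentration × daily volume ÷ body weight gives the daily dose, here 10 mg/kg. Timing disappears from that sum.

Blood levels depend on timing because each drink's contribution decays. With first-order elimination, one half-life leaves a half, two leave a quarter, and t hours leave 0.5^(t ÷ half-life). Once drinking stops and absorption finishes, the whole concentration shrinks by that factor.

Chickens drink little in darkness, so the dawn level is roughly the dusk level × 0.5^(8 ÷ 2), or one sixteenth. Staying effective until dawn would therefore require about sixteen times the minimum effective level at dusk. Doubling the dose buys only one more half-life, two hours, while doubling the peak. The same birds can thus face both toxicity and gaps in treatment with a perfect meter reading.

This is an estimate, since drug held in the crop or tissues may prolong the effect. Check plasma at lights-off and just before lights-on, early and late in treatment. If dawn levels fall short, have the veterinarian choose a longer-lasting drug or another route.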